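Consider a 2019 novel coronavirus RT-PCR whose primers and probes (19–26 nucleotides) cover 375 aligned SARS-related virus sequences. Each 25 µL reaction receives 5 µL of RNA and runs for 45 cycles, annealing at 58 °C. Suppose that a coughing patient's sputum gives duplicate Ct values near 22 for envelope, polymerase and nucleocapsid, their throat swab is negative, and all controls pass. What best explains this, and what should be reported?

The best explanation is a true infection, with abundant virus in the lower airways and too little on the throat swab to detect. Report the sputum as positive for 2019 novel coronavirus RNA and the swab as not detected. The patient should be managed and notified as a positive case.

A Ct near 22 is a strong signal, corresponding very roughly to a hundred thousand or more copies per reaction. Agreement between duplicates and across three genes, with clean controls, is not what trace contamination looks like. Throat swabs collect little material, and their yield depends on technique and stage of illness, so a negative swab does not cancel the sputum result.

Since the assays are deliberately broad, could a heavy infection with a common-cold or MERS coronavirus be responsible? Their breadth lies within the SARS-related group, and those other viruses are far more distant in sequence. Two primers and a probe would have to bind at 58 °C despite numerous mismatches, and do so in three separate genes. Even at high viral load, such binding would not give three similarly early curves. The original SARS virus does belong to the group, but it is not circulating in people.

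The positive report should go out promptly, with the specimen type stated beside each result.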